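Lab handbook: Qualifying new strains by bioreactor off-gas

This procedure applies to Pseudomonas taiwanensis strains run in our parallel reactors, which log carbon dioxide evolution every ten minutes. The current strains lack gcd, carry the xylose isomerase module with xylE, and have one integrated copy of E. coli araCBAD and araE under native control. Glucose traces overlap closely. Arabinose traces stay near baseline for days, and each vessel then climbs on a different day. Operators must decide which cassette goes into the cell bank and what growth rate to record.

Test whether part of the cassette is harmful before banking anything or increasing uptake. A gas analyzer records whichever cells grow, so a smooth, late curve may belong entirely to mutants.

1. **Verify the host genotype.** The advice below applies to our gcd deletion strain with xylE, xylA, evolved xylB, talB and tktA. Other hosts may need added transport.
2. **Build a version with only araC and araBAD.** Retain their divergent promoter region and omit araE with its promoter. This step matters most, because araCBAD supports good growth here, while even one natively regulated copy of araE can impair it. Overexpression on induction is suspected but unmeasured.
3. **Run independent clones of both versions on each sugar for up to a week.** Match the inocula so that start times are comparable. Glucose checks general health but can miss the defect.
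4. **Log lag and rate separately.** During balanced exponential growth, carbon dioxide evolution is proportional to biomass, so the slope of ln(baseline-corrected evolution rate) against time estimates growth rate. Confirm it with offline OD. A slope alone conceals days of waiting.
5. **Plate each late vessel and retest colonies on arabinose.** A single batch can select mutants, and a prompt second start points to an inherited change.
6. **Sequence isolates from different vessels, beginning with the cassette.** Recurring stops or frameshifts mark a gene for removal. Follow missense changes with a deletion test, because the function may still be essential for using the sugar.
7. **Recreate the change in the unevolved parent.** Bank this strain and record its rate once both lag and rate match the isolates. Reactor survivors may carry additional mutations.

Reports from other laboratories are mixed, so repeat step 3 for each new background. The arabinose entry route is also unidentified. If the minimal cassette fails at the working sugar concentration, evaluate weak, graded transporter expression in separate strains.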